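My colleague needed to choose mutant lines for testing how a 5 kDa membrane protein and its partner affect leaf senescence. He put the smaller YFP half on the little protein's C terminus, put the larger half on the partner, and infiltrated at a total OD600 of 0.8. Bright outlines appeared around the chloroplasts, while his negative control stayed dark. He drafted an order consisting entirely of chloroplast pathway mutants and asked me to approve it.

The order assumes that the pair meets only at chloroplasts, which one configuration cannot show. His smaller fragment is still about 9 kDa, nearly twice the protein's mass. It could obstruct delivery to another organelle without dimming the chloroplast signal, and a lighter tag is not reliably a safer one. His heavy inoculum might also have created a location. I recommended the following work.

First, and above all, he should build the reciprocal pair and image both pairs with every marker. Red plastid, mitochondrial and peroxisomal markers make six mixes, with negative and single-fluorophore controls in addition. Merely checking that the second pair glows would miss the problem.

Second, he should drop to 0.1 for each of the three strains, examine live leaves at three days, and titrate to learn which sites depend on dose.

Third, he should keep separate scores for each pair over three experiments, taking Pearson and thresholded Manders coefficients from about ten regions and testing significance by Costes randomization. Time-lapse images will distinguish traveling together from brushing past. Line profiles with YFP outside an internal marker would suggest the outer membrane.

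Fourth, he should tag the small protein's N terminus, inspect the flanks of its membrane span for basic residues, and bring in ER and Golgi markers for any leftover signal.

Fifth, he should express each protein alone with a whole fluorescent tag. A site seen only when both are present may reflect recruitment, although reassembled YFP can also trap complexes.

Sixth, if the patterns conflict, he should report them all and disrupt the suspected targeting signal with the tag at the opposite end. Losing the same organelle would support masking. He should then seek confirmation by antibody staining of untagged protein.

His chloroplast interpretation may survive, since the evidence for this artifact is narrow. These checks will tell him whether the order needs mutants affecting a second organelle.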